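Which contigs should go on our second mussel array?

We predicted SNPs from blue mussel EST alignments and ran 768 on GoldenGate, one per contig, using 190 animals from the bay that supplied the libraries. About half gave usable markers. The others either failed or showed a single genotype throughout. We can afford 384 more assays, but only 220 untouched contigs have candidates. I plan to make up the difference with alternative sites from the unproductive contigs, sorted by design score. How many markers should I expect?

Best answer: That depends on which contigs you retry. Fill those 164 slots from the ones whose assays failed, and leave the monomorphic ones until last, whatever their scores.

Failure is probably local, such as an intron or variant under an oligo, so a site clear of the old oligos gets a fresh chance. A clean monomorphic call puts the alignment in doubt. The faulty reads or rare haplotype behind that prediction may also support its neighbours, and a design score cannot detect this.

Yield is assay success multiplied by the polymorphic fraction of working assays. Yours was about half, so expect roughly that from untouched and failed contigs alike, or around 190 markers if they fill the array. Slots given to monomorphic contigs will return nearer one marker in three.

Also drop likely paralogues, with heterozygosity above about 0.9, and favour sites with at least three minor-allele reads, accepting some bias towards common alleles.

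The evidence for these ratios is limited, so calculate both rates for each group after your run.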